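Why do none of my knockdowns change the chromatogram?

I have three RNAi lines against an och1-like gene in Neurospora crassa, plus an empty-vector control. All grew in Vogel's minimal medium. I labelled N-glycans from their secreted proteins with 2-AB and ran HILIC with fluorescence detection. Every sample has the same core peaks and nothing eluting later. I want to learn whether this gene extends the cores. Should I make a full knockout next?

First find out whether your control can make extended glycans. It shows none, so even perfect silencing has nothing visible to remove, and a knockout could give the same answer.

The gene may be idle in Vogel's medium. Aspergillus fumigatus makes Och1-dependent glycans in Sabouraud broth but not detectably in minimal medium. The inducing ingredient is unknown and Neurospora may differ, so pilot several broths alongside Vogel's.

Grow the control and knockdowns in a shared batch of each, and process sterile broth to identify background. Include a strain expressing the gene constitutively, without the hairpin. Profile total secreted protein, continuing the gradient well past a Man9 standard.

If late peaks appear in the control but not the blank, test silencing in that medium. Expect reduction rather than complete loss, and confirm with an RNAi-resistant rescue, mass spectrometry and mannosidases. If only the constitutive strain makes them, the enzyme works and you should try more media. If no strain does, check expression and consider redundancy before dismissing the gene.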